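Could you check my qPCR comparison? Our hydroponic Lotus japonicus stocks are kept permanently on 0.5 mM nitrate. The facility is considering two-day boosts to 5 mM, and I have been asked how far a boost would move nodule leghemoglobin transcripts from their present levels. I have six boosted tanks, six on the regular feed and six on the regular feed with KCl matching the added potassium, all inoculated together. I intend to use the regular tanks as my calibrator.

Your regular tanks are the right calibrator. A 0.5 mM background causes trouble when someone wants the entire effect of nitrate, because even that level can depress leghemoglobin transcripts and conceal part of the decline. You are asking what happens when plants already living at 0.5 mM get more. Whatever the regular feed does is part of your starting condition, so you need neither nitrate-free tanks nor a correction.

Collect nodules from every tank on the same day, and treat the tank as your replicate. Run separate assays for Lb1, Lb2 and Lb3, using primers in the untranslated regions to tell the first two apart. Correct for amplification efficiency and scale to the geometric mean of two steady reference genes. Make sure the KCl tanks resemble the regular ones, then divide regular by boosted expression for each gene.

Label the result as the response to raising nitrate from 0.5 to 5 mM. Tell the facility that these are transcript changes, which alone cannot show whether fixation suffers.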